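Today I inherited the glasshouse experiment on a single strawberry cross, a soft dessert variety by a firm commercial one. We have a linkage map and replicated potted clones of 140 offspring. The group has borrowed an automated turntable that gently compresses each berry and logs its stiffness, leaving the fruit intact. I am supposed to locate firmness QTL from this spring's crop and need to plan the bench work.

The turntable gives me one number for two tissues, and an allele might toughen skin while softening flesh. Trained hands can recover much more genetic signal by judging them apart. So once each berry leaves the machine, assessors who have practiced together will rate skin strength and flesh firmness on separate 1 to 9 scales, and I will map each as a main trait. The advantage is unproven for this cross and device. I will check it, letting stiffness take over only if its heritability and prediction of withheld offspring are at least as good.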